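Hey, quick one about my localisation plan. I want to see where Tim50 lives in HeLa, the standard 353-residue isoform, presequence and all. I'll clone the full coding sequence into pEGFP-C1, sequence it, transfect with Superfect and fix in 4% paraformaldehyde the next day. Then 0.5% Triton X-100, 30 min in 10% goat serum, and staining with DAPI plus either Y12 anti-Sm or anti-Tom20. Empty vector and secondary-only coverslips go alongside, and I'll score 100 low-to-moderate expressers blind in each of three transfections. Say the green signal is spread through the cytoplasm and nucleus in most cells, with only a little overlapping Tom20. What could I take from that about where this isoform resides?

Cloning into pEGFP-C1 places GFP at the amino terminus of the insert. This works for proteins whose targeting information is internal or carboxy-terminal, but the 353-residue Tim50 depends on an amino-terminal presequence to engage the TOM and TIM23 import machinery.

Here that presequence would sit behind about 27 kDa of folded GFP, which should largely prevent import. The fusion would remain in the cytoplasm, and some nuclear entry is plausible at roughly 67 kDa, especially if proteolysis releases GFP. Even if some fusion were imported and processed, presequence cleavage would separate the label from Tim50. Low expression and sequence verification cannot correct this, and the empty vector will probably look similar.

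Fixation or Triton extraction is an unlikely explanation, because these conditions normally preserve mitochondrial membrane proteins, and Tom20 staining checks that the organelles survived.

The diffuse signal would therefore most likely show a mistargeted fusion, giving no evidence that native Tim50 is cytoplasmic or nuclear. This isoform is still expected in the mitochondrial inner membrane. It should be recloned into pEGFP-N1, in frame and without its stop codon, or given a small carboxy-terminal tag. That construct should overlap Tom20, with endogenous Tim50 staining or fractionation providing confirmation.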